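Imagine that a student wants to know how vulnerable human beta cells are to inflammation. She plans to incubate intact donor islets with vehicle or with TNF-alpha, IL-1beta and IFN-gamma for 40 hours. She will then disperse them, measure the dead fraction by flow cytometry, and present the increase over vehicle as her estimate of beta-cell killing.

These islets are human and contain many non-beta cells, yet the planned readout identifies no cell type.

**1. Does the dead fraction measure beta-cell killing?**

Not by itself. In mouse islets, 40 hours with these cytokines can kill about half the cells, and both beta and non-beta cells die. The mouse figure may not carry over to human tissue, so she must measure selectivity there.

**2. What should she count?**

She should count the survivors of each type. Starting with matched islet samples, she disperses them after treatment, includes shed cells and applies a fixable viability dye, checked against heat-killed cells. She then fixes, permeabilises and stains for C-peptide to identify beta cells. Counting beads convert events into cell numbers. For each type, survival is the living number after cytokines divided by the living number in that donor's vehicle sample.

**3. What may she conclude?**

If only the C-peptide-positive count falls, the loss is selective at that dose. If both counts fall, she should report injury to both populations and give beta-cell survival separately.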